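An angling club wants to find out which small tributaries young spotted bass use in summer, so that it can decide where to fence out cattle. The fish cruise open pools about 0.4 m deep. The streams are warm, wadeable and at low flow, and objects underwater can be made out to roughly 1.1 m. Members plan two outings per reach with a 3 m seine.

Snorkel these reaches, moving slowly upstream on both outings. Each visit overlooks resident bass with probability 1 − p, where p is detection probability, so two independent visits fail with probability (1 − p)². Snorkeling often doubles or triples a small seine's detections. Hypothetically, doubling p from 0.3 to 0.6 reduces misses from 49% to 16%. Haze lowers p for netting too, while depth up to about 0.4 m raises it only for snorkeling, so the advantage can survive at 1 m visibility. Evidence covers few species, so verify it by seining some reaches after snorkeling.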